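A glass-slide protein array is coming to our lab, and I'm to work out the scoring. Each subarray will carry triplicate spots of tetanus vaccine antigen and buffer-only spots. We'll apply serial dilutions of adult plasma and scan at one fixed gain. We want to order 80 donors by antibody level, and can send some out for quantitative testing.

Any score based on half of a sample's own maximum assumes that the maxima don't matter. Two responses of identical shape get identical scores, however much taller one stands. If donors' spots level off at different brightnesses, EC50 will flatter the dim donors and scramble my order.

On beads, plasma plateaus can differ by orders of magnitude, and their height carries information about antibody level that EC50 discards. The cause is unknown, so I can't assume that glass behaves alike.

My pilot will cover weak to strong donors, plotted on one unscaled axis. If the bright ones pile up at the scanner's limit, I'll dilute further. If the plateaus spread widely, I'll subtract the buffer spots and integrate over identical log-dilution limits. I'll compare that area, one near-plateau signal and EC50 with the outside results by rank correlation before adopting a score.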